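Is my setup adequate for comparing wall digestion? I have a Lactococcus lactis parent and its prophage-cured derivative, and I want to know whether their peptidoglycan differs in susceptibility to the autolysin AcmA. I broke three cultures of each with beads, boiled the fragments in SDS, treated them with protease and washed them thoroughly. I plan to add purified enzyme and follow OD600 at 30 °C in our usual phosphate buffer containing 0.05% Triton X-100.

Yes, you can run it as planned.

Triton is a concern when you compare autolysis of whole cells. It permeabilizes their membranes and can hide a strain difference that depends on them, while plain buffer at 30 °C may give too little lysis to show anything. For that job, you would test 30 °C and 37 °C with and without detergent, treating plain buffer at 37 °C as a main comparison.

Your material, however, has been broken and boiled in SDS. No functioning membrane remains for Triton to disturb, and you control the reaction speed through the enzyme dose. The extra conditions have no membrane effect to uncover.

1. Keep the three preparations from each strain separate, since they are your biological replicates. Make sure the SDS is washed out, because residues can inhibit the enzyme.
2. Suspend each evenly in your usual buffer at the same starting OD600, around 0.7.
3. Try a few enzyme dilutions on parental walls and choose one that gives a steady, easily measured decline.
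4. Add that dose, from a single enzyme batch, to every preparation. Include buffer blanks and a no-enzyme well for each preparation.
5. Incubate at 30 °C and read every few minutes, shaking first so that settling does not look like digestion.
6. Subtract the blanks and calculate percentage turbidity loss as 100 × (1 − ODt/OD0), where OD0 is the initial reading and ODt is the reading at time t. Subtract any loss in the matching no-enzyme well.
7. Compare initial slopes between strains against the variation among preparations, and repeat on another day.

If both sets digest well and their slopes agree closely, take that at face value: you detect no difference in their susceptibility to AcmA under these conditions. That conclusion applies to the isolated walls, which are what you asked about.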